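Manganese tracing is meant to reveal where a brain region sends its fibres. After a tiny injection into mouse cortex, some targets brighten on MRI within hours and dim by the next day, probably because clearance overtakes a dwindling supply.

Pooled stem cell screens seek factors that drive differentiation. Potent factors act within a day, but their cells then divide slowly and die more often, so later harvests lose strong hits. In both methods, the evidence drains away while the experimenter waits.

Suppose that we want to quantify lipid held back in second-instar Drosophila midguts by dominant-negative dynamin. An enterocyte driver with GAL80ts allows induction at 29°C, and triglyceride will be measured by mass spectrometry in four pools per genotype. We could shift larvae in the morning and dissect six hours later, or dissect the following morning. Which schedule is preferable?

Here too, we read a quantity that continues to turn over after the trigger.

| Part | Brain | Screen | Gut |
|---|---|---|---|
| Trigger | Injection | Factor induction | Dynamin block |
| Early signal | Bright target | Differentiating cells | Droplets |
| Later loss | Probably clearance | Death and overgrowth | Possibly failing uptake |

The mechanisms differ, but the pattern warns that the next-morning sample will understate retention. In these larvae, droplets are indeed plentiful at 6 hours and strongly reduced at 24, when triglyceride could appear unchanged or even lowered.

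Choose the six-hour schedule. Keep larvae at 18°C until nearly the desired stage, move them onto prewarmed food, and treat driver-only controls alike. Offset the shifts to allow for dissection time, normalise triglyceride to polar lipid, and check loading in stained siblings.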